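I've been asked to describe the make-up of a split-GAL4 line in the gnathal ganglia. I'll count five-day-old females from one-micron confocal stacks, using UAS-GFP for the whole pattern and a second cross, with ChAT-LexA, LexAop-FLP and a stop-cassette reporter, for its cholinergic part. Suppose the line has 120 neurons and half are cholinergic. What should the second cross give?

To predict that, I have to treat one count as a piece of another, although each comes from its own animals and its own label. Separate labelling systems needn't reveal the same population. Anything that only the second reveals gets credited to a whole that never included it.

Here the whole is whatever UAS-GFP shows, and the supposed piece is whatever the flip-out shows. I'd like to answer 60, but outside cells would push that up. If I got 90, I'd report 75% cholinergic with 30 left over, overstating the first and understating the second, however well the brains agreed.

So I can't promise 60, or even fewer than 120. A flip-out intersection can apparently label many cells outside the counted parent, enough for transmitter classes to total nearly double it. The cause is unknown, and the evidence is too narrow to predict my line. I'll add GABAergic and glutamatergic intersections under matched conditions and sum all three. An excess beyond counting error would mean overlap, outside cells or both, though a match wouldn't prove nesting. For the fraction itself, I'll do ChAT in situ hybridisation in the parent and divide double-positive cells by all GFP cells in each animal. Until then, I'll list counts by genotype, with no percentage or remainder.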